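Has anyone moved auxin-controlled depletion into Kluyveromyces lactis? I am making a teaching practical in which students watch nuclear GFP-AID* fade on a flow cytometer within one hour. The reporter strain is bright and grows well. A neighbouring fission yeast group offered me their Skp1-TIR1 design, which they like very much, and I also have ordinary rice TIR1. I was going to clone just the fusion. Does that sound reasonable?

Build both, because the fusion's advantage does not carry over reliably between yeasts. Attaching Skp1 ought to help ligase assembly, yet in S. cerevisiae it can weaken degradation. At moderate expression there, expect plain TIR1 to clear a nuclear reporter in roughly twenty minutes and the fusion to take around two hours. The fusion's benefit is that it preserves the starting signal, whereas plain TIR1 can cost about a third. That evidence is narrow and the mechanism is unknown, so neither yeast settles the question for K. lactis.

Put each receptor into your reporter strain at the same locus, with the same medium-strength promoter. Keep the receptor-free parent as a control. Subtract autofluorescence, then calculate leak = 1 − F(receptor)/F(no receptor) without auxin.

Next, add NAA to all three in early log phase. Try 1 mM, checking that your cells tolerate it. Plot F(t)/F(0) every few minutes initially, continuing for three hours. The parent reveals any dimming caused by NAA alone.

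Use the least leaky strain that fades within your hour. For a class, a dimmer start matters much less than finishing on time.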